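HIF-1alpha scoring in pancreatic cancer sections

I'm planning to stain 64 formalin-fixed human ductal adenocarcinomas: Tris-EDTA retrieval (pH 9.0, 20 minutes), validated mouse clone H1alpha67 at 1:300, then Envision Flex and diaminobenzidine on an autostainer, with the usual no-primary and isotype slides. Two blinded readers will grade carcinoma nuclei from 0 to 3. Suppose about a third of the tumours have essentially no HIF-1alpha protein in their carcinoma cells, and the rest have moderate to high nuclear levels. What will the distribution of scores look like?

The scores should follow the amount of nuclear protein, provided the negative tumours really stay unstained. Could nonspecific binding lift them into the positive grades? It would have to deposit convincing brown signal in carcinoma nuclei, and that is unlikely with a validated monoclonal at this dilution. Envision Flex is a polymer system with a peroxidase block, so endogenous biotin is irrelevant and endogenous peroxidase is suppressed. Ordinary background tends to lie in stroma, mucin, necrosis or cytoplasm, which the readers are not grading. The no-primary and isotype slides would also reveal sticking by the detection reagents or by mouse immunoglobulin in general.

Retrieval at pH 9 is suitable for this antigen, and moderate to high nuclear levels should be readily visible. HIF-1alpha staining is often patchy, so the readers may sometimes disagree by one grade, but that will seldom move a tumour between the negative and clearly positive groups.

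Expect two clusters: roughly 21 tumours scoring 0, with an occasional 1, and roughly 43 scoring 2 or 3.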